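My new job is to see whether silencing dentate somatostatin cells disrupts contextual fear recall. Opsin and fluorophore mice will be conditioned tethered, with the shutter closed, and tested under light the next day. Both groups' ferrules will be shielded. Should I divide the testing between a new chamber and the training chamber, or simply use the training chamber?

Stray light might distract a mouse, but the shielding covers that.

This does resemble experiments where a manipulation becomes a key to the memory. Silencing these cells during shocks probably changes which neurons are recruited, so fear can stay hidden until they're silenced again. That isn't seen consistently across labs, and such designs need checking in both chambers.

But it requires silencing during learning, and our shutter will be closed then. These mice will acquire an ordinary memory, for which the training chamber is the established cue. A new chamber would give me little recall to disrupt.

I'll use the training chamber alone at 24 hours, omit shocks, illuminate both groups identically, and compare their freezing.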